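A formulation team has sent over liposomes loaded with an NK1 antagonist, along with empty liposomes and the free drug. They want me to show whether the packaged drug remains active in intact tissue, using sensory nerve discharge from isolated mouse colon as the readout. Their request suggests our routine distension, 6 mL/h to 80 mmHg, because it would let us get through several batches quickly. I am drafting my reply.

An antagonist can only prove itself when its receptor is being activated. The routine ramp ends in about 100 seconds and shows no measurable NK1 contribution, so good and bad batches would probably look identical. I need slow filling to high pressure, where successful blockade should cut the integrated discharge by approximately a third.

My proposal is to infuse at 1 mL/h, with contractions silenced by 10 µM atropine and 10 µM nifedipine. Each colon first gets two ramps to 40 mmHg, kept mild to spare its peptide. Once those agree, it receives loaded liposomes, empty liposomes, free drug or vehicle. Treatment continues through a single climb to 120 mmHg lasting about 10 minutes. I will plot evoked firing, with rest subtracted, as a percentage of the peak evoked on the second mild ramp, then compare areas and check compliance.

I should warn them that the evidence behind this protocol is modest. The free drug goes first, because I can only fail a batch once I have seen unpackaged antagonist work.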